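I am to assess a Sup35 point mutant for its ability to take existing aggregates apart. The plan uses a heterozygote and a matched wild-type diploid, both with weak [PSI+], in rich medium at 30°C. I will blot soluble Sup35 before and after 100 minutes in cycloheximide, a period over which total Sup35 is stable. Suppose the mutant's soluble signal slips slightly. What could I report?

Proteolysis is the obvious suspect for a fading band, but a stable total rules it out.

What bothers me is using a standing level as evidence of an input. A level records arrivals minus departures, so brisk removal can erase all sign of arrival. I remember this from DNA repair in yeast. An acetyl mark on new histones can fail to rise at a repaired break even while histones are being deposited, probably because enzymes strip it off too quickly.

My arrivals are molecules freed when Hsp104 fragments aggregates. My departures are monomers joining aggregate ends, and cycloheximide does nothing to stop them. The band will therefore understate release. If I wrote "no disassembly" beside a slight drop, I might be rejecting a mutant that had offset most of a much larger one.

From that result alone, then, I could report only a small net loss. Soluble protein normally falls in weak variants, so my benchmark must be the wild type's after/before ratio, and the mutant need never reach 1. I'll grow at least five cultures of each strain, sample them, and chase half of each with 3 mM guanidine hydrochloride added to inhibit Hsp104. The wild-type halves will show me the inhibitor's general effect. I'll report enhanced resolubilization only if the statistics support both a higher ratio in the mutant than in wild type and a return of the mutant's decline with guanidine.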